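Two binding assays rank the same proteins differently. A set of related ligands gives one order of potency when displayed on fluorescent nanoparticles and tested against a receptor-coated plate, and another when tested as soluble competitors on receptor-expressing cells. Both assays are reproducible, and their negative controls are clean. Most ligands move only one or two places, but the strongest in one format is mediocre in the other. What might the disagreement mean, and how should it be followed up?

My best bet is that the particle assay reflects avidity and presentation, while soluble competition is closer to monovalent affinity. Both can be right. Shifts of one or two places mean little if the potencies are close, so I'd concentrate on the outlier, first checking that its change is substantial in fold terms.

1. Particle loading or presentation is the likeliest cause. A modest binder that couples densely can win through multivalency, while an excellent one can lose if it couples poorly or faces inward. If you used random amine coupling such as EDC/sulfo-NHS, a few substitutions may be enough to do this, even with the same lysines and protocol. Measure ligand per particle, then compare at matched densities over about a tenfold range. Matching density won't correct orientation, so attach every ligand through the same defined site, such as a biotinylated Avi-tag away from the binding face.

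2. The soluble stock may be misleading you. A partly inactive preparation looks weak, whereas aggregates can look unusually potent. Check it by size exclusion chromatography and retest the freshly quantified monomer.

3. The receptor may differ between formats. Adsorption can hide or distort an epitope, while glycans and partner proteins can change access on cells. Capturing the receptor through a tag at low density addresses the adsorption problem.

4. The cell assay may be affected by uptake, degradation or incomplete equilibration. Repeat it at 4 °C with two incubation times, keeping the tracer at or below its KD.

The quickest way to separate these is to cross the formats using the outlier and two well-behaved ligands. Test the soluble versions as competitors on the plate, and the particles on chilled cells, with receptor-negative cells as a control. If the ranking follows whether the ligand is free or on particles, pursue the first two causes. If it follows plate versus cells, pursue the last two. Use full titrations, since signal at one dose also reflects particle brightness.

If that leaves it unresolved, measure monovalent affinity by SPR or BLI. For choosing a lead, give most weight to the format closest to the intended use, which means cell competition for a soluble blocker and particles on cells for targeted delivery.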